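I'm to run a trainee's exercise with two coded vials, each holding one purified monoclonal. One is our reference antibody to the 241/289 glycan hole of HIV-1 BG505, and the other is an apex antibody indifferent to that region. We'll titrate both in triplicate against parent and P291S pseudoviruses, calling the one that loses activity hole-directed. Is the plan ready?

I would be assigning a function from one mutation, which is risky when shared parts let a second function fail with the first. Deleting a Legionella export adaptor, for instance, also destabilizes the core secretion machinery in stationary phase, exaggerating the adaptor's role. P291S has its own second effect: it blocks C3/V4 antibodies, which can then pass for hole antibodies.

For that to fool me, a vial would have to contain an antibody to the neighboring surface. Neither does. The only alternative is the apex antibody, which tolerates the change. I'll run the two pseudoviruses as written, compare IC50 values, and identify the vial that loses potency against P291S as the hole antibody.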